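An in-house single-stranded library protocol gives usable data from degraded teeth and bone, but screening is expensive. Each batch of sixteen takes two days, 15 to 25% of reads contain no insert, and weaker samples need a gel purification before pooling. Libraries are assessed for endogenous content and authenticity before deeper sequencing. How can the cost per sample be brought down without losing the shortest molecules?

Tackle the empty libraries first, since they waste reads and force the gels. Excess adapter is the likeliest cause, so try twofold and fourfold reductions on one weak extract, judging by unique mapped molecules and insert lengths. If dimers persist even in strong samples, replace the oligos with freshly purified, properly blocked stocks.

If topoisomerase attaches your second adapter, try a dSpacer near the first adapter's 5′ end, checking dimers and damage at both ends. Using uracil there with UDG/APE 1 suppresses dimers better at very low input, but also cuts damaged inserts and can erase 3′ C-to-T, even after copying, while yield and mapping look normal.

Stop indexing before plateau, and use qPCR to drop libraries indistinguishable from blanks. Pool the remaining weak ones and run one gel, cutting just above the dimer, because harsher bead selection sacrifices short inserts. Around 200,000 to 500,000 reads each usually establishes endogenous content and damage.

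If labour dominates, compare the Santa Cruz Reaction, which takes a few hours and suits batches of 48. Keep your current method for the poorest samples.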